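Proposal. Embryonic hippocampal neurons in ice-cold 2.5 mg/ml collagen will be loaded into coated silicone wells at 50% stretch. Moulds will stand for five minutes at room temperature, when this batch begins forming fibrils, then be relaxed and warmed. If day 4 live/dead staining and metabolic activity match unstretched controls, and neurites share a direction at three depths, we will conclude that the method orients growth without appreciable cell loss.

Review. So large a deformation of a cell-laden material gave me pause. If a matrix has already become a continuous solid, compression buckles it and probably stresses its occupants. Releasing this strain from set collagen leaves few of these neurons alive by day 3, even when an early stain looks good.

That hazard depends on a completed network, and here the moulds relax when fibrils are just appearing. Short fibrils apparently turn freely in the remaining liquid, and under these conditions neurons survive and extend aligned neurites. Day 4 is also late enough to reveal delayed death.

The conclusion would be justified. Because the moment of release counts for more than its size, I see no need to reduce the stretch. Proceed with the five-minute hold as written.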